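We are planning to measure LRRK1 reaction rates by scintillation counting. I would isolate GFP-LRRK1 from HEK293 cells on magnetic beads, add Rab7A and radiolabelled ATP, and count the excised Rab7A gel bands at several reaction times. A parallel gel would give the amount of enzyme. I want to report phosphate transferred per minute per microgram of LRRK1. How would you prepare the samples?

Your counts will come from phosphate transferred after extraction, so they reflect whatever activity the preparation retains. GFP-LRRK1 isolated from HEK293 cells in the customary 1% Triton X-100 is less active than in 0.3% CHAPS or 1% digitonin, although the yield is similar. Your rate per microgram would therefore come out low however accurately you counted, and the enzyme gel would look fine. Break the cells open in 0.3% (w/v) CHAPS plus phosphatase inhibitors, and exclude Triton all the way through to the reaction.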